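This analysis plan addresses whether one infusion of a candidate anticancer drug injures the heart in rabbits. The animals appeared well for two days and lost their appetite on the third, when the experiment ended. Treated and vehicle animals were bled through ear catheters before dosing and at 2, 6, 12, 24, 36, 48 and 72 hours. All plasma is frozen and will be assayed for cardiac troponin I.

Delayed illness creates a timing problem when blood is drawn only just after dosing and once signs appear, because troponin may rise and fall in between. Here, collections span that whole interval, including 24 and 48 hours, so the standard analysis applies. We will compare treated and vehicle profiles at matching times, accounting for repeated measurements within animals. A clear treatment-related rise will indicate injury, and a negative finding will apply to the times sampled. Because the duration of elevation varies among laboratories, we will check it in our own profiles.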